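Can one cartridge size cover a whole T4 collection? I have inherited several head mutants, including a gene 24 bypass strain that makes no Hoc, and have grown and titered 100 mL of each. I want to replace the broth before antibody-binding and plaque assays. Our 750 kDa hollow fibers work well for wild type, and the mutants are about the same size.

People usually choose a cutoff and process everything alike, but that ensures only retention. Phage missing both gp24 and Hoc can stay behind the membrane yet stop forming plaques.

Run that strain through Sepharose 4B under gravity in assay buffer, splitting large volumes across runs, and save the void fractions. If you must pump it, test small portions first against wild type and unpumped samples. Compare titer times volume before and after, because concentration masks losses. Data are scarce and no setting is known to be safe, so require adequate recovery more than once.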